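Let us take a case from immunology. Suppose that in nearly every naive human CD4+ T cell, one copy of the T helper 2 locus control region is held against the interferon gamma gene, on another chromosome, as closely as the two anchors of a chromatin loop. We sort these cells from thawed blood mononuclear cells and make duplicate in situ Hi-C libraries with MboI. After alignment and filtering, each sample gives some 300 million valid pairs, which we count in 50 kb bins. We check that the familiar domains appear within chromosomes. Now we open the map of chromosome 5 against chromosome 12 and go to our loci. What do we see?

We might fear that contacts between chromosomes are too sparse to read at 50 kb, so let us estimate the counts. The genome gives about 60,000 bins and nearly two billion interchromosomal bin pairs. If roughly a fifth of our valid pairs join different chromosomes, the background is about 0.03 reads per pixel, and most pixels are empty.

Each bin, however, takes part in roughly 10,000 pairs. Ligation depends on proximity, whichever chromosomes the partners belong to, and loci held like loop anchors might give each other something like a percent of their contacts. With only one of the two copies engaged, we halve that and still expect, very roughly, tens of reads. Even a tenfold overestimate would leave the signal well above background, and the tethered flanks will add reads to neighbouring pixels.

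In both libraries, then, we see a distinct spot on an almost empty field, where the T helper 2 locus at 5q31 meets the interferon gamma gene at 12q15, fading over the surrounding bins.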